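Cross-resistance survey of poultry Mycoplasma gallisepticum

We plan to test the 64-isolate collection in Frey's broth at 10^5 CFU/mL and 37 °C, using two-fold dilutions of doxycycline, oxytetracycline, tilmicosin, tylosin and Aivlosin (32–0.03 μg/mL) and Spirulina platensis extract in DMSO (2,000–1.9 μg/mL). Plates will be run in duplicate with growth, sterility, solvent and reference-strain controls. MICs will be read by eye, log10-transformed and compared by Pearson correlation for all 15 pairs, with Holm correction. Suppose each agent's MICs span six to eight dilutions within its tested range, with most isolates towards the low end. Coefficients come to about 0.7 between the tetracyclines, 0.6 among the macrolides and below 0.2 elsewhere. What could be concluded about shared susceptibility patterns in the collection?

I picture a mycoplasma arriving in its well. With no wall, it is sensitive to solvent and osmotic shock, but it lands in warm, serum-rich broth and resumes growth. The antibiotics reach its ribosomes well before it can multiply enough to change the indicator. Over the following days the tetracyclines lose some potency, so an inhibited cell might recover and raise a late reading. Could that manufacture their correlation? It would take isolate-specific shifts of several dilutions. Reading when each isolate's growth control changes colour should keep drift to about one, which is small against a span of six to eight.

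In the strongest Spirulina wells, the cell also meets DMSO and pigment that could hide the colour change. However, the solvent control tests the former, and most endpoints lie at the dilute end, where both are slight. The MICs also fall within the tested range and vary widely, so the weak correlations are not simply a result of clipped or constant values.

I also wonder whether a few high-MIC isolates carry the coefficients. Taking logs reduces their leverage, and a minority with raised MICs to related drugs is exactly what shared resistance would produce. Scatterplots and a rank correlation would show how broadly the pattern holds, but I would not expect it to vanish.

I would conclude that susceptibility covaries within each antibiotic class, consistent with cross-resistance through shared ribosomal binding sites. With 64 isolates, rough 95% intervals are 0.55–0.81 for the tetracycline pair and 0.42–0.74 for the three macrolide pairs, all comfortably surviving Holm correction. The other eleven pairs show no evidence of shared susceptibility between classes or with Spirulina, although a coefficient near 0.2 leaves room for a true value up to about 0.4. These results describe this collection, and do not by themselves establish a resistance mechanism, clinical resistance or the extract's usefulness in birds.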